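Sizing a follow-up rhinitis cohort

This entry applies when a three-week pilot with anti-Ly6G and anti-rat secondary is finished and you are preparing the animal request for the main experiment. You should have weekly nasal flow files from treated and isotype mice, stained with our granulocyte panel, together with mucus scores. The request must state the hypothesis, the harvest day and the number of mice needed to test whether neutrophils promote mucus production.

1. Separate pilot neutrophils into Siglec-F+ and Siglec-F− counts at every harvest. The positive subset may be depleted more dependably, which totals conceal.
2. Report 100 × (1 − mean treated count / mean concurrent control count) for each, with confidence intervals. Experience elsewhere is sparse and conflicting, so check for a difference yourself.
3. Base the hypothesis and harvest day on whichever subsets stayed low, then size the groups using that day's variability in mucus scores. Extra mice cannot reveal the role of a population that treatment leaves in place.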